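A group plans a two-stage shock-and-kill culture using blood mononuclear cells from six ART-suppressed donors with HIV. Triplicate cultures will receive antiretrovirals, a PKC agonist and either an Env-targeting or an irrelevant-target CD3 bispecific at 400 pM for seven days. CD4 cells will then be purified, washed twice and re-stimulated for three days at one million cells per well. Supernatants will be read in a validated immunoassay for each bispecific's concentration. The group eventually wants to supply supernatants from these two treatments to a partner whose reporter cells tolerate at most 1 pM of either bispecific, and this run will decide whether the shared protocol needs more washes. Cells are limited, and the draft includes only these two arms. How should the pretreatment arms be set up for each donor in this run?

The decision rests on whether either bispecific exceeds 1 pM in the final supernatant, so an extra arm is worth its cells only if it could change that reading.

Carryover is plausible. Going from 400 pM to 1 pM requires a 400-fold reduction, which purification and two washes should achieve for free drug. However, bispecific bound to CD3 can travel with the cells and dissociate during re-stimulation. In an assumed 1 mL well, 1 pM is 10⁻¹⁵ mol × 6 × 10²³ = 6 × 10⁸ molecules, and dividing by 10⁶ cells gives only 600 per cell. Both drafted arms already capture this release.

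A bispecific-free arm is the natural addition, since the irrelevant-target molecule also engages CD3. That would matter if the aim were to attribute changes in virus output or activation to treatment. Here, each drug's concentration is compared with a fixed limit. Such an arm could also supply a matrix blank, but background and sensitivity are matters covered by assay validation, and donor cells make no bispecific.

An arm without the PKC agonist could show different CD3 levels and retention, but it would represent material the partner will never receive. Dropping either existing arm would be unsound because the two molecules may be retained differently. An extra-wash arm would spend scarce cells on a remedy before the need is known.

Each donor should therefore have just the two drafted arms, Env-targeting and irrelevant-target, in triplicate with the planned two washes. Confidence is high that this design will show whether the current washing is adequate, although the result could fall on either side of 1 pM.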